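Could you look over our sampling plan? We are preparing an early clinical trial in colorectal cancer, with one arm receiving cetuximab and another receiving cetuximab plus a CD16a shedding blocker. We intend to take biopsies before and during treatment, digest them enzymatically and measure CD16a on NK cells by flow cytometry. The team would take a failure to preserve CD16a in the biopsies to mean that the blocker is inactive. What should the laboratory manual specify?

Surface CD16a reflects synthesis, internalisation, cleavage and the mix of cells present, so staining cannot prove that shedding has stopped or continued. In Fcγ receptor-humanised mice with subcutaneous tumours, a blocker can preserve CD16a on blood NK cells during cetuximab treatment, while the combination lowers it in the tumour and still inhibits growth. That fall isn't established in human tumours. Treat it as a risk, and sample so that you can check.

1. Draw blood with every biopsy, including the baseline one. This is the most valuable change, because it can reveal rescue that biopsies miss.
2. Keep the cetuximab-only arm, and match sampling times between arms.
3. Verify that your CD16 detection clone does not compete with the blocker. You can use 3G8 if it proves compatible.
4. Gate live CD45-positive, CD3-negative, CD56-positive NK cells, and calculate the percentage positive for CD16a in each tissue. Monocytes may have no loss to rescue.
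5. Establish whether cetuximab alone lowers the blood value from baseline. If it doesn't, blood cannot show rescue, and similar values in the two arms do not count against the blocker.
6. If there is a loss, test whether the combination prevents it. That would indicate systemic activity, though it would not show what happens within the tumour.
7. Before relying on biopsy values, digest blood aliquots by the biopsy protocol, with and without an ADAM17 inhibitor. If this lowers CD16a or erases rescue, fix the processing. Otherwise, check tumour occupancy by the blocker before proposing other explanations for low staining.
8. For direct evidence on cleavage, treat cultured, surface-biotinylated human NK cells with 5 ng/mL PMA for 4 hours, with and without 10 μg/mL blocker, and measure released CD16a.

Write paired blood into the manual, and remove the rule that low biopsy staining alone means an inactive drug.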